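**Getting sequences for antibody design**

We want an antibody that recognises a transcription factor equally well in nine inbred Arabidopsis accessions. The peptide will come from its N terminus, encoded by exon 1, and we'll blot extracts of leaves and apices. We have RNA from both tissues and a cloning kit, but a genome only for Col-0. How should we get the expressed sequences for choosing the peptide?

**Best answer**

You need a complete list of variants, and you'll be compiling it from copies. Copying can consistently shortchange some sequences, so that even common ones seem not to exist. Genome researchers meet this in bacteria of extreme GC content, where assemblies starting from short reads can omit real gene clusters, perhaps because of library bias or collapsed repeats. An independent long-read assembly can uncover them.

For you, a single primer pair would be the narrow entrance. An N terminus whose transcript amplified badly could be left off your list, and poor antibody binding would later pass for low protein abundance.

Even a homozygous accession can express duplicated first exons, and if their 5′ UTRs differ, the primer can dictate which dominates the clones. So begin with two non-overlapping forward primers, one close to the start codon and one farther upstream. Pair each separately with a common 3′ UTR primer for all nine accessions, keeping tissues apart. Clone every product size and sequence about twelve clones per reaction. Trace disagreements to genomic copies by sequencing the locus and upstream DNA, then pick a peptide shared by all confirmed forms.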